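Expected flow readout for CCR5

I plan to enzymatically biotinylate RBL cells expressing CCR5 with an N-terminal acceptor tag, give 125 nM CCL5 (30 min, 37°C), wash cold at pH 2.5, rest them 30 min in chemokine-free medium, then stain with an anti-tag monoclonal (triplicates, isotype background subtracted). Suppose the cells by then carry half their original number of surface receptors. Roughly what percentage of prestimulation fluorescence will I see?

An antibody applied to intact cells at the end reports the tagged receptors then on the surface, including any that have recycled. CCL5 contacts the CCR5 N-terminus, so could it mask the tag and lower the signal further? It would have to remain bound during staining, but the pH 2.5 wash strips surface chemokine, and the following 30 minutes in chemokine-free medium allow further dissociation. Staining per receptor should therefore match that of the equally biotinylated prestimulation cells. With isotype background subtracted, fluorescence scales with surface receptor number, so you should see **about 50% of the prestimulation signal**.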